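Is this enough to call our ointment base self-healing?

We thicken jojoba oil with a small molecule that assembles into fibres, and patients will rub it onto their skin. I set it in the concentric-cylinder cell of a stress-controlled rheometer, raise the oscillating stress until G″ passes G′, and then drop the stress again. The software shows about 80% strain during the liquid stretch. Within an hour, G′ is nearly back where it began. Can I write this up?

Best answer: Test it harder first. Whatever the geometry, a fibrillar gel can flow with much of its network probably intact. Rubbing imposes far larger strains, after which it may barely heal.

Adjust the stress until the measured strain reaches about 100% on one fresh sample and 700% on another, using strain feedback if available. Break each for 10 minutes, monitor at a linear strain for 50, and run three cycles. Report both recoveries as 100 × recovered G′ / original G′, and base your claim on the severe one. Confirm poor recovery with roughened surfaces.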